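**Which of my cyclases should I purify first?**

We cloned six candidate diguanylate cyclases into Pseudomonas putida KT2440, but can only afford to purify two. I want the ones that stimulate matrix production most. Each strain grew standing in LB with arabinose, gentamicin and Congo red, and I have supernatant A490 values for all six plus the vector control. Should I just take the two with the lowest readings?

**Best answer**

That ranking could send you after the wrong enzymes, because it credits all missing dye to matrix. Gentamicin can bring Congo red out of solution, and your readings cannot separate this from binding. Subtracting a blank is unreliable because the cells may influence how much drops out. Repeat before choosing: grow selective overnights, exchange them into antibiotic-free LB, and run all dye cultures and controls without gentamicin. The size of the loss isn't established, but you can look for it by comparing incubated, centrifuged cell-free dye medium with and without the drug.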